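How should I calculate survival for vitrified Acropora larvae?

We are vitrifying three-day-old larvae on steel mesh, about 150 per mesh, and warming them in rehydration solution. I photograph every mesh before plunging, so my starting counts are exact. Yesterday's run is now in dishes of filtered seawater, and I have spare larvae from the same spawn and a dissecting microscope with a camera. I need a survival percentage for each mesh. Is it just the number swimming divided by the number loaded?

Best answer: Measure the swimmers before you call that survival. Vitrified coral larvae can apparently crack into pieces that look and swim like normal, smaller larvae. One larva may then be counted several times, overstating recovery in whole-larva equivalents as much as two- or threefold. You could easily miss this, since a body with a third of the volume is still about 70% as long.

1. Use your precooling count as N. Keep untreated and cryoprotectant-only controls of the same batch and age.
2. Film 24 hours after warming, because early swimmers may die overnight.
3. Count as S only normally shaped bodies swimming directionally forward. Exclude spinners, stationary bodies and irregular pieces, even if their cilia beat.
4. Photograph about 100 randomly chosen swimmers per group with a stage micrometer. Put each in up to 1 µl of seawater in a shallow well, and flatten the meniscus to avoid magnification errors.
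5. Fit an ellipse to each outline and calculate V = (4/3)πb²c, where b is half the major axis and c is half the minor axis.
6. Compare volume histograms and medians. A strong drop from untreated controls suggests fragmentation, especially if bodies outnumber N. A total below N does not exclude it, since deaths can hide splitting. The cryoprotectant-only group helps reveal shrinkage unrelated to cooling and warming.
7. Report 100 × S/N beside the treated-to-control median volume ratio. If sizes match, reading the percentage as survival is reasonable. If they have shifted down, call it swimmer yield, an upper bound on whole-larva survival.

You can also recount above several cutoffs, such as the controls' fifth volume percentile, or estimate swimming tissue recovery as 100 × (S/N) × (mean swimmer volume/mean control volume). Neither check is validated, and no cutoff separates fragments cleanly. Evidence for the splitting itself is limited, so let your own histograms guide you.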